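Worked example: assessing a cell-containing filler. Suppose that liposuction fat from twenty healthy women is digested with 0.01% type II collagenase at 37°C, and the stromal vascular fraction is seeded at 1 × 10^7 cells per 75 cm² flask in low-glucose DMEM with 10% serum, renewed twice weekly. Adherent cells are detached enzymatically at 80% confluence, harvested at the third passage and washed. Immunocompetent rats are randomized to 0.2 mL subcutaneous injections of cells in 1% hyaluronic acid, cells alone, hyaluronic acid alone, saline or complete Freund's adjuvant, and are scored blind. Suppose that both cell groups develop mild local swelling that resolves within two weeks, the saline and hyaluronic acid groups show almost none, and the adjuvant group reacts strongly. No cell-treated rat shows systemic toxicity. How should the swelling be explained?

The swelling is best explained as a mild, self-limiting host reaction to the injected human cell preparation, as expected when foreign cells are placed in an immunocompetent rat.

The pattern across groups points to the cells. Saline produces almost no swelling, so the needle and the 0.2 mL volume are not responsible. Hyaluronic acid alone is similarly quiet, and the cells cause mild swelling with or without it, so the carrier is not needed for the response. The strong reaction to adjuvant shows that the rats can mount inflammation and that the blinded scoring detects it.

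Fresh stromal vascular fraction does contain leukocytes, which raises the question of whether these, rather than stromal cells, cause the reaction. For that to be so, substantial numbers would have to survive culture and contribute disproportionately. However, lymphocytes and granulocytes do not attach well and are lost with medium changes. Macrophages attach, but barely divide in this medium and tend to remain on the plastic at detachment, while stromal cells multiply at every passage. By the third passage, blood-lineage cells should be a few percent at most. Human stromal cells are themselves foreign to the rat, so removing that remnant would not be expected to remove the swelling.

The time course fits as well. Injected cells, some of which die early, attract neutrophils and macrophages and cause local oedema. An adaptive response to human antigens can follow over roughly a week, and the swelling subsides as the cells are cleared. Stromal cells can dampen inflammation, but this does not make them invisible across species. Resolution therefore need not mean that they have engrafted.

At this dose and over the period observed, the cell-containing filler causes transient local inflammation attributable to its cellular component, with no evident systemic toxicity.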